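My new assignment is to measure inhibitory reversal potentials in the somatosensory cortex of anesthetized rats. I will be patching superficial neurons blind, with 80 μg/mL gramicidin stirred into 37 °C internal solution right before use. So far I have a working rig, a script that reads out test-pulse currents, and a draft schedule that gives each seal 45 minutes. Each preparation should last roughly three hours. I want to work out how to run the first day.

The 45 minutes is what I need to change. In living mouse cortex, this warm, fresh, concentrated mixture gives access within about 10 minutes when it works at all. Patches that have not reached 100 MΩ by then apparently stay unusable. If rats behave similarly, my schedule wastes 35 minutes on every dud, and four duds would fill the day's recording time.

I will start a stopwatch at each gigaseal, apply −10 mV steps, and note series resistance every minute, dividing 10 by the peak current in nA to get MΩ. Once it flattens out under 100, I record. If it is still over 100 at minute ten, I take a new pipette, however tempting a slow decline looks.

I am borrowing a rule of thumb from another species, and it is thinly supported even there. I will therefore graph every early attempt. Widespread failure sends me back to mix new solution first. If my good cells only just make the deadline, I will hold a few slower ones and lengthen the limit only if they become usable.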